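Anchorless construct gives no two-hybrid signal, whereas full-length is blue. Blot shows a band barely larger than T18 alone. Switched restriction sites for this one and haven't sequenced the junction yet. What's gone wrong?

Most likely the new restriction sites put the insert out of frame. With T18 at the N terminus, as in pUT18C, translation would run through T18 and hit a stop soon after the junction, explaining both the small band and the missing signal. So far, this says nothing about whether the anchor is needed.

The quickest check is to rebuild the clone on screen from the actual primers and translate from T18 through the insert. I'd do that now, run a colony PCR, and send the plasmid for sequencing across the whole insert. That separates the possibilities, likeliest first:

- If the junction is out of frame, the fix is to add or remove a base or two in the primer and reclone, or return to the sites that worked. Any T25 version made the same way needs checking too.
- If the design is right but the clone has a stop, a small deletion or no insert, sequencing two or three more colonies should turn up a good one. Empty vector also makes T18 with a short polylinker tail.
- If the sequence is perfect, the anchorless protein is probably being degraded, leaving the T18 portion. A faint full-size band in cells boiled straight in sample buffer would support that. Growing at 25 to 30 °C, moving the truncation to a domain boundary or tagging the other end may rescue it.

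If T18 is at the C terminus instead, a frameshift would usually abolish the band, so empty vector, cleavage or an internal start becomes the better bet.

Topology is worth checking before ordering primers. If this domain normally sits in the periplasm, removing the anchor leaves it in the cytoplasm. For self-interaction, that design is worth keeping, with both fusions anchorless, since it can reveal mutant defects that full-length fusions hide. If the domain needs disulfides to fold or its partner stays in the periplasm, keep the anchor or replace it with an unrelated transmembrane helix.

For the repeat, I'd run full-length and empty vector alongside, and trust a white spot only once the blot shows a fusion of the right size.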